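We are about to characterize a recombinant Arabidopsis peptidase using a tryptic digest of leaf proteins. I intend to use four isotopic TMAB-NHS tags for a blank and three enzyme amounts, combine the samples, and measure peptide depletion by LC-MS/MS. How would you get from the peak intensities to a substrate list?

Build the list solely from peptides that have no Cys, Tyr or His, rejecting the rest even in unmodified form. Such peptides give channel differences unrelated to dose in TMAB work on carboxypeptidase D, so depletion alone can name false substrates. For your plant enzyme and tag batch, exclusion is a precaution. It is practical, but has not been demonstrated to improve on an unfiltered list.

Switch tags between replicates to check that depletion stays with the enzyme. Search with N-terminal and Lys TMAB, nontryptic C-termini, and optional Met oxidation, Tyr and His iodination (+125.897 and +251.793 Da) and Cys cyanylation (+24.995 Da). Apply the exclusion and note how many peptides it costs.

Score what remains as 1 − (enzyme intensity / blank intensity). With the most enzyme, reasonable working limits are 60% or greater for good substrates and 20% to less than 60% for weak ones. Treat growing product peaks separately.

Publish that list, and say that the enzyme's preferences for Cys, Tyr and His remain untested.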